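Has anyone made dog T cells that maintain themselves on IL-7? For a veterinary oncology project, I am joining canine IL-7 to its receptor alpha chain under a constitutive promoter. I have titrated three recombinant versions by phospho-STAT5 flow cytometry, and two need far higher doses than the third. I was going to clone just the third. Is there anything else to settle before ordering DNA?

Clone the weak two as well. Attachment to the receptor can invert soluble rankings, leaving the strongest ligand barely above starved controls, possibly because early engagement gets the receptor degraded. The evidence is thin and comes from mouse IL-2, so test your own system.

Combine every ligand with several linkers, since each may prefer a different one. Withdraw cytokine, include fed and starved controls, and divide the reporter-positive fraction on day five by that on day one. Keep whichever enriches best, provided Bcl-2 and dye dilution agree.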